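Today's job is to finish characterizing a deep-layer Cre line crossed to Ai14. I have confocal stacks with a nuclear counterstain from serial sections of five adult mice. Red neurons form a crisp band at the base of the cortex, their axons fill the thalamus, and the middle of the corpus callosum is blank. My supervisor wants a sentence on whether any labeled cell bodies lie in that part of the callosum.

These images arise because Cre switches on tdTomato, which fills somata brightly but can leave thin, isolated axons too faint to see. If I were claiming that no axons cross, I would need strong viral labeling on one side and a search of the opposite cortex. My question concerns cell bodies, however, and the reporter maps those well. I will go through the stacks as usual, looking for red profiles containing a nucleus. If there are none, I will write, "No reporter-positive cell bodies were found in the sampled medial corpus callosum."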